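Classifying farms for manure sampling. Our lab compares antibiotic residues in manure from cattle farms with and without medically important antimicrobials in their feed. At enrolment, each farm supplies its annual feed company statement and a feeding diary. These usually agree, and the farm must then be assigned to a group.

1. Treat two negative records as provisional. Veterinarian-sold premixes bypass feed companies and may go unlogged, so both records can miss the same farm.
2. Obtain prescriptions and sales from each farm's veterinary practices, because these cover that route.
3. Match prescriptions to deliveries or clinic sales, since some are never filled.
4. Assign any farm with a purchase or recorded use to the user group. The group might roughly double, but evidence is limited, so check each farm.
5. Without veterinary records, report the user count as a minimum.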